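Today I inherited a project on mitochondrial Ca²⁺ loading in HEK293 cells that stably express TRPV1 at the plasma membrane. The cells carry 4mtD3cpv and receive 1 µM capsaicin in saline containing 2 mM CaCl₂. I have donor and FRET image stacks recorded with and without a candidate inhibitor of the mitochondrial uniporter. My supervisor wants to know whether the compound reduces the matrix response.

TRPV1 signals can escape 4mtD3cpv when the only Ca²⁺ source is a trickle from the ER. Matrix levels then barely leave rest, and the more sensitive mito-R-GECO1 is the better choice. Here the channels are on the cell surface, facing 2 mM Ca²⁺, so capsaicin drives a large influx and there is no faint leak to chase. A higher-affinity probe would only saturate sooner. I will analyze these stacks as usual, subtracting background, dividing FRET by donor intensity, and comparing each cell's rise over baseline between treatments.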